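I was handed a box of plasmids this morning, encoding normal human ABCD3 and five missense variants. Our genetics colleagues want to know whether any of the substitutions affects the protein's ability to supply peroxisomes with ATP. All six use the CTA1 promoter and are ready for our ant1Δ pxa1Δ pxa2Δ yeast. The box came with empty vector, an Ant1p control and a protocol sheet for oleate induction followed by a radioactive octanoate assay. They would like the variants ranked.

A quick run from that sheet could make harmless variants look dead, because even normal ABCD3 would probably sit near empty vector. The cells would turn oleate into oleoyl-CoA, which ABCD3 carries and which seems to compete with ATP. Washing wouldn't rescue things, and Ant1p would look reassuringly healthy while I ranked noise.

What I need most is a medium without added fatty acid. Ethanol leaves enough β-oxidation to measure, so I can afford the weaker induction.

I'll start with at least 24 hours in selective 0.5% glucose. The overnight cultures, at 28°C, get 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6 and supplements. I must leave out Tween 80 too, or I'll be putting oleate back as an ester.

Next I'll wash the cells, set them to OD600 1 in 9 g/L NaCl with no glucose, and dilute them tenfold into saline with 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. They get one hour in sealed vials at 28°C, then perchloric acid, then a night of CO₂ trapping in NaOH. My rate is (labelled CO₂ + acid-soluble products) / (time × cell number). I'll subtract the ethanol-grown vector rate and express each gain relative to normal ABCD3, provided that it clearly exceeds vector.

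The competition idea comes only from whole cells, and ethanol changes expression and metabolism as well. I'll therefore add oleate to duplicate flasks and look for a smaller gain.

I also can't equate poor oxidation with poor ATP supply, since activation needs CoA and the ABCD3 evidence is oxidation alone. I'll read peroxisomal ATeam in MES with 2% glucose, correct for background, and take the active sensor's 527/475 nm ratio minus the nonbinding sensor's. Once a cytosolic sensor shows that the strains have comparable ATP outside the organelle, I can send the ranking.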